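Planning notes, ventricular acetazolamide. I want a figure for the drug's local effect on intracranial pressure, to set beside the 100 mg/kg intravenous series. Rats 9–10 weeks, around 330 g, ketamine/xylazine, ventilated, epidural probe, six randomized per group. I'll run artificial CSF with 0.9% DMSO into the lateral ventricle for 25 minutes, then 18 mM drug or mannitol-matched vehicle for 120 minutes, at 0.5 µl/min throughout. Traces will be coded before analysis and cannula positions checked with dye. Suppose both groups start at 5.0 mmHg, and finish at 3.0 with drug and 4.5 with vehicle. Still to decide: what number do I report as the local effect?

The drug group falls by 2.0 mmHg and the vehicle group by 0.5. The vehicle group shares the anaesthesia, ventilation, cannula, infused volume, solvent and osmotic load, so its fall estimates what would have happened without acetazolamide. Subtracting leaves 1.5 mmHg attributable to the drug.

Can I call that local? Ventricular fluid drains to blood, so some drug will reach the kidneys and red cells, and I should check the amount. Infusing 0.5 µl/min for 120 minutes delivers 60 µl. At 18 mM that is 1.08 µmol, or about 0.24 mg. In a 330 g rat, this is roughly 0.7 mg/kg, against 33 mg per rat in the intravenous series. Even complete escape would supply only about 1/140 of that dose, spread over two hours, and much of it would be bound in red cells. Carbonic anhydrase must be almost completely inhibited before secretion falls much, so this is an implausible route to a pressure drop of this size.

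In the ventricle, by contrast, the infusion mixes with CSF formed at roughly a few microlitres per minute. That should give concentrations around the low millimolar range beside the choroid plexus, ample for inhibition. The local interpretation holds.

For the analysis, I'll take each rat's baseline from the end of the 25-minute run-in, use the same final window for all, and compare changes between groups with six animals in each. The confidence interval will come from the variation among those rats. The intravenous series should be expressed against its own vehicle in the same way.

I'll report the local effect as a vehicle-corrected reduction of 1.5 mmHg at 120 minutes, or 30% of baseline.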